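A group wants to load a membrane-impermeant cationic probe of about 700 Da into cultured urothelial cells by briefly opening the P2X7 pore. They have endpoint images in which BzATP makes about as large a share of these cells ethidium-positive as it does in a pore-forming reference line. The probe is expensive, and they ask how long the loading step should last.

Before choosing a loading time, record ethidium and TO-PRO-3 entry over time in both lines, with vehicle, agonist, and agonist plus a selective antagonist. A cell turns positive once influx multiplied by time crosses a threshold. Small ethidium can get there through a restricted route, so equal final counts can conceal unequal permeability. Slower influx shows as later onset, and restriction shows as exclusion of the larger dye. If only the reference admits TO-PRO-3, the ethidium images cannot justify any loading time. If both dyes enter and the antagonist blocks them, pilot the probe itself.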